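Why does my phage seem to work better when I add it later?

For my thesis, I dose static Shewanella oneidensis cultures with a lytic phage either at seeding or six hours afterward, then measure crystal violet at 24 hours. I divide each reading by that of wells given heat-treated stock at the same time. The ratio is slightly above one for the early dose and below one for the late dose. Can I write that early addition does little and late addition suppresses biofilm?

Those ratios cannot support that conclusion yet. Stock that has lost its infectivity through heating can still increase biofilm. If yours does, both ratios are pushed downward, and the real pattern could be strong stimulation from the early dose with hardly any change from the late one.

Repeat both timings with three sets of wells, adding 10 µL of live stock (P), equally diluted heat-treated stock (H), or medium alone (U). Use U as the reference. From the blank-subtracted averages of each independent run, give 100 × (P − U) / U for the live preparation, and list 100 × (H − U) / U as a separate result. Suppression requires P to be consistently below U.

Your present ratio equals P/U divided by H/U, so it is a fair substitute only when H/U is about one. Measure that yourself, because the effect is documented in few systems and labs do not all agree.

Read OD600 before staining, too. An early dose can kill suspended cells while increasing attached biomass, so darker wells need not mean that your phage failed.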